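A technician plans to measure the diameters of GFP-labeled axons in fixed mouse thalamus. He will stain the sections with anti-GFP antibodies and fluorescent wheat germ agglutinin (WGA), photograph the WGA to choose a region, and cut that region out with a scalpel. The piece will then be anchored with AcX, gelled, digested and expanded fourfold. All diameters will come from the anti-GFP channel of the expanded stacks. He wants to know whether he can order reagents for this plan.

**1. When does WGA need special handling in expansion microscopy?**

It needs attention when its signal must be read after expansion. In fixed mouse brain, standard anchoring retains that signal poorly, even when the section starts out bright. Staining with biotinylated WGA, adding streptavidin acrylamide before gelation and applying a biotin dye afterward gives a brighter image. Because labs get differing results, anyone needing that image should first test this against their usual stain and a sample without WGA.

**2. At what stage does this technician use the WGA signal?**

He uses it only before gelation. Once he has photographed the section and cut out the region, the lectin has done its job. The diameters come from antibody labeling, which gives usable signal with ordinary AcX anchoring.

**3. Should he change his reagent order?**

No. Even complete loss of the WGA signal in the gel could not alter the chosen region or any diameter. The streptavidin route would add two incubations to brighten a channel he will not measure. He should order the reagents and proceed as planned.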